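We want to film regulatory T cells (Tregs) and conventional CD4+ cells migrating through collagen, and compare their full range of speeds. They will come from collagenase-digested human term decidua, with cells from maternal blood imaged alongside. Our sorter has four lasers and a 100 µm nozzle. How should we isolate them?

You need whole populations, yet must pick them by proxy, and a rigid proxy excludes true members that break the stereotype. Malaria researchers can overlook a parasite's real adhesion protein by insisting that non-adhering parasites never transcribe its gene.

Your equivalent would be insisting on low CD127, since some decidual Tregs express it. You could end up filming a subset and understating the range of speeds.

Use CD25/CD127 for the blood, but sort decidual Tregs as CD25-high CD26-low. For conventional cells, take the broad CD25-low/intermediate population. Its PD-1-high FOXP3-negative members are probably effectors, so leave them in. Other groups have had mixed results, so test both Treg gates on fixed spare digest stained for FOXP3 and Helios, counting missed Tregs as well as contaminants.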